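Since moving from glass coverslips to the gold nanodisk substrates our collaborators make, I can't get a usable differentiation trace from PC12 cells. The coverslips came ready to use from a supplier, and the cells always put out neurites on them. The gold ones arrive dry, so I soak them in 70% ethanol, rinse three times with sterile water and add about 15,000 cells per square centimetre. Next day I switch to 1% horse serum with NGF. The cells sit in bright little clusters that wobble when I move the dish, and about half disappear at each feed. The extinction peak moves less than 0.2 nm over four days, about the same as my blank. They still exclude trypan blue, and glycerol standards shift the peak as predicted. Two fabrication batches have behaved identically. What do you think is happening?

I think the cells aren't attaching because the gold substrates have no adhesive coating. Your ready-to-use coverslips were probably precoated with collagen or polylysine and laminin, so check the product sheet. PC12 cells grip bare gold and glass poorly, and live, wobbling clusters are typical. The disks sense only a few tens of nanometres from their surface, so loose cells are effectively invisible, even though glycerol works.

After the ethanol and water rinses, apply 0.1 mg/mL poly-D-lysine for an hour, rinse three times with water, then add 10 µg/mL laminin in PBS for two hours at 37 °C. Seed without letting the laminin dry. Collagen IV at about 10 µg per square centimetre is a good alternative, particularly if your coverslips used it. Avoid gels, which hold cells beyond the sensing range. Take spectra in the same buffer before and after coating, since a small red shift confirms adsorption.

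Break up the clusters by gentle trituration and keep your current density. Once the cells are attached, switch to low serum with 50 to 100 ng/mL NGF and replace half the medium every two days. Record the baseline after that switch, against a coated, cell-free blank fed identically, because changing serum can itself move the peak.

To test this, seed one suspension on coated gold, uncoated gold and your usual coverslip. By the next day, cells on coated gold should stay put when you rock the dish, with neurites following in two to four days. If only the coverslip works, suspect fabrication residue or poor wetting, and ask your collaborators about a brief oxygen plasma clean just before coating. If the coating still won't hold, they could anchor laminin through a carboxyl-terminated thiol with EDC/NHS.

If attachment stays weak, you could also replace the poly-D-lysine with polyethyleneimine (PEI), whose positive charge can hold cells close to the gold. Apply 100 µg/mL for two hours at 37 °C and rinse twice with sterile water before the laminin, since free PEI is toxic. Results vary between labs and may not carry over to PC12 cells, so compare attachment, viability and neurites side by side.

If you get neurites but little shift, coverage is probably limiting, so double the density and check there are cells under the beam. Include a no-NGF control, so you can separate differentiation from attachment and growth.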